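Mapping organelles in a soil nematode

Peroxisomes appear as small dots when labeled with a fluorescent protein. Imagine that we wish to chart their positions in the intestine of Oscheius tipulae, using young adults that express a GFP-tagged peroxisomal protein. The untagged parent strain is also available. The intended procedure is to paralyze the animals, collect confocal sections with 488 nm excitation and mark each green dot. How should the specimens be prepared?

A green dot need not be GFP. In day-one adult Caenorhabditis elegans hermaphrodites, gut granules glow by themselves, and brief fixation in 95°C water removes most visible gut autofluorescence at 488 and 561 nm. Some reporters in that species stay bright and in place, while others dim or lose their pattern. If Oscheius granules also glow, a live map will include false peroxisomes. Whether heat helps this species has to be tested.

Divide both tagged and untagged animals into live and fixed groups of about five. Fix in a 1.7 ml tube without levamisole, which can distort nuclei during heating. Start with about 1 ml of preheated water, compare exposures from a few seconds to a minute, and cool promptly. Image all groups that day with identical acquisition and display settings. Read background from the untagged animals, and assess the reporter away from glowing granules.

If the dots disperse or fade badly, image live and try separating the signals optically. If background falls and the dots keep their brightness and arrangement, make the map from fixed animals.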